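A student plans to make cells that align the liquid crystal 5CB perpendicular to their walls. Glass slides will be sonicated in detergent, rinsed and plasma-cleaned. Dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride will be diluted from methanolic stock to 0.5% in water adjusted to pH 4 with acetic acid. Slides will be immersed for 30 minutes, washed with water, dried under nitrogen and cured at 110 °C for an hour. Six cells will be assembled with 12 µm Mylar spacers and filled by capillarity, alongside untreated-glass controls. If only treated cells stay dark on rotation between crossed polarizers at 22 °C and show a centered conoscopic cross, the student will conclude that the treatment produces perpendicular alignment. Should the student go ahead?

The coating depends on enough silane reaching the glass before it condenses in solution. A 0.5% bath is roughly 10 mM, so 50 mL holds about 500 micromoles, whereas a monolayer on one slide needs roughly 0.01 micromole. Depletion is therefore no concern. At pH 4 the methoxy groups hydrolyse readily while self-condensation is slow, and the cationic molecule adsorbs well to clean glass. Thirty minutes should be ample, with the wash removing loose excess and the cure fixing the layer.

Darkness between crossed polarizers could also come from isotropic liquid or an empty gap. However, 5CB clears near 35 °C, about 13 degrees above the observation temperature, and a rinsed molecular coating is thousands of times thinner than the 12 µm fill, leaving too little contaminant to close that margin. Neither an isotropic liquid nor air would give a true uniaxial interference figure. Uniform planar alignment would brighten on rotation, and a uniform tilt would displace the cross.

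The cell must also be thick enough for conoscopy. With a birefringence near 0.18, rays travelling at 25 degrees inside the layer acquire roughly 400 nm of retardation. That gives bright quadrants around a dark cross, much stronger than the faint cross produced by the lenses alone, although few or no rings may appear.

Capillary flow could temporarily tilt the molecules, but elastic relaxation across this gap takes roughly a second or less, far shorter than the time needed to reach the microscope. Bare glass can sometimes produce perpendicular alignment itself, but the untreated controls would reveal that, and the conclusion is drawn only if they differ.

No remaining risk is large enough to justify a change, so the student should go ahead as planned. If only the treated cells stay dark and show a centered cross, it is very likely that the treatment produces perpendicular alignment.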